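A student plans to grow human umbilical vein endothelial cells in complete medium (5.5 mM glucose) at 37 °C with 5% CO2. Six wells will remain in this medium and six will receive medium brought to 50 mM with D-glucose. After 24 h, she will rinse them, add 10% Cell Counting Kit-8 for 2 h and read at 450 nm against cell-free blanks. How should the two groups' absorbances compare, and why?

The 50 mM glucose wells should have a lower blank-corrected absorbance, although the drop after only 24 h will probably be modest.

Cellular dehydrogenases supply the electrons that reduce the kit's WST-8 to an orange formazan, so absorbance at 450 nm reflects the number and metabolic activity of living cells. Very high glucose promotes oxidative stress in endothelial cells, slowing proliferation and causing some apoptosis, so less formazan forms. The added glucose also raises osmolarity by roughly 45 mOsm/L, which can contribute to the decline. That does not alter the expected direction, but attributing the drop specifically to glucose would require a control with 44.5 mM mannitol added to normal medium.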